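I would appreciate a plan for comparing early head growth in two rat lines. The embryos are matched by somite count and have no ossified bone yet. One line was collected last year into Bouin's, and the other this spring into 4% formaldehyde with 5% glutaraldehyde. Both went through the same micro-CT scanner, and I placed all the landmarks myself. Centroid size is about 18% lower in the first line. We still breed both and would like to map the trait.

Each line had its own fixative, which could explain your whole difference. In mouse embryos, Bouin's can cost a quarter of linear head size, and your glutaraldehyde mixture under a tenth.

Before mapping, split fresh litters from both lines across both protocols. Photograph each embryo submerged and identically positioned, fresh and after scanning. Divide processed by fresh mean centroid size for each protocol, then divide your existing measurements by the matching fraction and compare again.

Treat the mouse Bouin's value, 0.735, as provisional. Laboratories get varying results, so rely on your rat calibration.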